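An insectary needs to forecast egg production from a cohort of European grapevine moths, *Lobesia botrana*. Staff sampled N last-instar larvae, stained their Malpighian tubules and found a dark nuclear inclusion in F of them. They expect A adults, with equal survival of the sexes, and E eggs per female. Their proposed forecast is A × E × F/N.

A positive slide requires both a female and a visible body of W chromosome copies. In this species, that body is clear in third instars but tiny or absent in highly polyploid last-instar nuclei, regardless of staining quality.

Let p be the female fraction and s the probability that a female scores positive. Provided males never score positive, the expected count is N × p × s. Thus F/N estimates p × s, and the proposed forecast runs low whenever s is below one. Rearranging gives:

**p ≈ F/(N × s), so eggs ≈ A × E × F/(N × s).**

No standard value of s exists. Sex last instars by their gonads, score their slides blindly, and take s as the fraction of females scoring positive. Confirm that no males do. The correction cannot sex individual negatives.

Without s, all U negatives remain undetermined, and the sample fraction lies anywhere from F/N to (F+U)/N. It is therefore simpler to obtain p directly from gonads, or from third instars checked against known females.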